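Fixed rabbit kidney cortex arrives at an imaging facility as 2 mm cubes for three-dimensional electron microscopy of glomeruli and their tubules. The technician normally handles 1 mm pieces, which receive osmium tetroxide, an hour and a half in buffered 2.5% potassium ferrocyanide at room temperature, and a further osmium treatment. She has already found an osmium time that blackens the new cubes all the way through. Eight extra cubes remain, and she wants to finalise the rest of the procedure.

**Why can she not simply keep or quadruple the ferrocyanide time?**

Keeping it may leave the interior poorly contrasted. Quadrupling assumes that only penetration matters, but this reagent can also extract osmium, outermost tissue first. Extremely long incubations can make specimens fall apart.

**Can she borrow a safe limit from brain work?**

No dependable limit exists. Damage is sometimes seen after roughly 12 hours, whereas 17–22 hours at room temperature, followed by renewed osmication, can give uniform staining in 2 mm brain. Neither figure is established for kidney, so she must check her own material.

**How should she reach a decision?**

If a protocol has been validated for such cubes, she should carry out every step of it. Failing that, she should incubate osmicated extras for 1.5, 6, 12, 18 and 24 hours, leaving the remaining processing unchanged. Electron micrographs of outer and central tissue then decide the matter. She rejects times that give weak central membranes, washed-out borders, pale patches around vessels or surface breakup, and picks the shortest remaining one.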